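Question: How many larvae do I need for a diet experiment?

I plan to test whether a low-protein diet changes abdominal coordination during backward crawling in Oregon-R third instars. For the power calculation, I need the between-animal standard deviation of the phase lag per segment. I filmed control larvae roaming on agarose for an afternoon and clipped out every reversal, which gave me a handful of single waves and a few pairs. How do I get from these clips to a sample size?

Best answer: Collect a new pilot first. One or two waves barely define a cycle, so your standard deviation would contain a lot of measurement error and could badly mislead the calculation. Another afternoon will not fix that, because backing up takes less than 1% of a larva's time, and touching the head works only momentarily.

What makes the difference is a lasting constriction of the thorax with one filament of dental floss. It yields backward bouts 3–10 waves long, with abdominal phase lags similar to those of the nervous system in isolation.

1. Pull a filament out of multistrand floss and start a loose overhand knot.
2. Under a dissecting microscope, pass it over the head of a rinsed, blotted larva, seating it in front of the first abdominal denticle band.
3. Close it until it presses in without breaking the cuticle, clip the ends, and leave it on. Snug it further if it slips or no bouts appear. If the waves stop altogether, start over more gently with another animal.
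4. Transfer the larva to a thin layer of 0.8% agarose and invert the dish. Wait 30 seconds, then take 1–2 minutes of video at 30 frames per second.
5. Discard bent or lopsided bouts and any shorter than three waves. Track A1–A7 lengths from the denticle bands.
6. At A7's dominant frequency f, calculate each segment's multitaper coherence with A7 and check significance. Regress unwrapped phase in degrees, divided by 360f, on segment number. The slope's magnitude times f is your lag, roughly 0.1 cycle.

Now take the standard deviation s of the per-larva means. Detecting a difference Δ with 80% power at a two-sided 5% level takes about 16s²/Δ² usable larvae per group.

The technique rests on limited evidence, with no established tightness or yield, so try it on both diets and allow for the failures you see. Your conclusions will concern constriction-induced crawling and will not cover thoracic movement or how often larvae naturally reverse.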